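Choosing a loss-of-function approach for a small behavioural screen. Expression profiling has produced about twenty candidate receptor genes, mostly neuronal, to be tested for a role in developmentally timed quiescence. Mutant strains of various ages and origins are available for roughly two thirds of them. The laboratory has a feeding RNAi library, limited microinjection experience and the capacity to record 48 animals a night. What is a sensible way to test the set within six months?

Screen the available mutants first, and cover the remaining six or seven genes with CRISPR knockouts from a collaborator or company. Feeding RNAi works poorly in most neurons, so negative results would mean little. Order everything now, favouring deletions or early stops.

Each night, record 12 wild types and 12 animals from each of three mutants, loaded as mid L4s in randomised positions at 20°C. Test every strain on three separate nights. That gives 36 animals per gene in about 20 nights, comfortably within three months. Include a known defective strain such as aptf-1 in the pilot. Make total quiescence during lethargus the primary measure, compare against same-night controls, and correct for multiple comparisons. Also check that sleep bouts lengthen after longer motion bouts, since this can fail despite normal totals. Record long enough to catch slow developers, and check waking movement, because sluggish animals can look sleepy.

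Old strains carry background mutations that can create or hide a quiescence defect. One suspected suppressor is fln-2(ot611), present in some stock centre strains, so genotype it by PCR in everything, including your wild type and crossing males. Start backcrossing carriers and your strongest candidates now, and hits as they appear, four to six times, confirming loss of ot611 and retesting against wild-type siblings. Other variants could also mask defects, so treat negatives as provisional until backcrossed. Reserve the last three months for retesting and for confirming the best two or three with an independent allele or rescue.

If CRISPR is unaffordable, use RNAi for the missing genes in a strain expressing sid-1 in neurons, such as TU3401. Sequence the clones, use empty vector controls in that strain, and treat negatives as unresolved. If closely related receptors show nothing individually, try double mutants.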